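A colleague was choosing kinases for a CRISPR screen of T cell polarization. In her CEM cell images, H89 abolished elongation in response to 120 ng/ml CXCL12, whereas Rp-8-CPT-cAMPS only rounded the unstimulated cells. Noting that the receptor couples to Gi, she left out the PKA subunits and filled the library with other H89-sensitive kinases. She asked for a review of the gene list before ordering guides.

Keep PKA on the list for now. The Rp compound's effect at rest suggests that it enters the cells, but it competes with cAMP and may lose once CXCL12 arrives. Despite Gi coupling, this chemokine quickly elevates cAMP in CEM cells, partly via calcium. Before ordering, retest the same antagonist concentration at 30 to 40 ng/ml CXCL12, provided vehicle-treated cells still elongate. Score each group against its own resting shape. If inhibition appears, confirm it with Ht31, which disrupts PKA anchoring, because titration alone is indirect evidence. Otherwise you risk screening without the relevant kinase.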